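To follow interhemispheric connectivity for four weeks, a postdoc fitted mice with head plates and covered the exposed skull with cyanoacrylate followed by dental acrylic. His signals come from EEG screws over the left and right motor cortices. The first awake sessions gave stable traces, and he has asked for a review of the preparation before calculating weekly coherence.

These materials are a concern when cortex is imaged through them. They harden unprompted and can trap defects that permanently block the view, which is why optical windows benefit from coverslipped NOA61, corrected while liquid and then UV-cured. Reports on that benefit are mixed, so anyone imaging should verify it locally.

His measurements, however, are electrical and arrive through screws, making the coating's transparency irrelevant. He should keep the preparation, make the usual checks of implant stability, reference quality and movement noise, and go on to calculate coherence.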